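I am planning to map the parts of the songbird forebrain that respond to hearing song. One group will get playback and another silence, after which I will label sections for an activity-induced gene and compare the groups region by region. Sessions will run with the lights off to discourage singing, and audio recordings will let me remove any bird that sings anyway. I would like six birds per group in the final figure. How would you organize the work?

Your only behavioral check is for singing, so a bird that hops silently throughout playback would count as a pure listener. Darkness does not stop hopping, and movement induces ZENK around the song nuclei and in somatosensory areas. Your subtraction would label all of that auditory.

1. Install infrared video and pilot the playback. If a fraction p stay awake, silent and still, test 6/p. In zebra finches, budget twelve or more for playback, though this estimate is thinly supported and your pilot should replace it.
2. Tally hops, steps and wing movements in both groups, blind to treatment, from an hour before the session until its end.
3. Before viewing sections, derive a stillness limit from resting controls, as no standard exists. Admit only awake nonsingers under that limit to the main comparison.
4. Measure song nuclei, their auditory borders and adjacent movement areas separately.
5. Map hearing from still listeners versus still controls. Describe induction confined to movers as movement-associated.

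Report how many birds you set aside, because selecting for stillness may favor weak responders.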